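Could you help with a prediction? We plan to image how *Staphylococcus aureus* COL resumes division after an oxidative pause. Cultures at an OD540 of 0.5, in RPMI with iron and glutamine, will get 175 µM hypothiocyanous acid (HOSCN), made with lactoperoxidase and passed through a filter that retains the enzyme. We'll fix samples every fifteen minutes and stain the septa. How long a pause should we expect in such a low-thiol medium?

Carried-over enzyme could keep making oxidant and blur your timing, but your filter takes care of that.

I'm less comfortable with judging the strength of a treatment from one property of the medium. A medium surrounds a reactive chemical with many possible partners, and it also shapes the physiology of the cells being treated. A forecast based on one class of ingredient can therefore be wrong even in direction.

Your forecast rests on scarce thiols, which ought to leave more HOSCN to act on the bacteria. Yet you should expect no notable pause. You would be photographing cultures that had kept growing, and might describe ordinary septa as the first signs of recovery.

COL is more sensitive to HOSCN in rich LB broth than in supplemented RPMI. In LB, about 135 µM delays growth by an hour and 250 µM by two, whereas even 250 µM does little in RPMI. Nobody knows why.

Grow three independent LB cultures to your usual density, split them, and add 0, 95, 135, 175 or 250 µM fresh HOSCN, matching volumes with buffer. Follow OD for four hours, and confirm that viable counts don't fall below their starting values, so that you aren't just watching survivors take over. Then do the imaging in LB, with fixation times on both sides of the restart you have measured.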